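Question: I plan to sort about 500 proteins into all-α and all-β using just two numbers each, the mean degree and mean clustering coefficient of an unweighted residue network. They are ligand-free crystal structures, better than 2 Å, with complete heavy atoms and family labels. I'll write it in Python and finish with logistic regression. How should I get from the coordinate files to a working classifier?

Best answer: Your description leaves open what counts as a link, and both numbers inherit that decision. Whenever continuous distances become yes-or-no connections, the threshold determines which differences survive. A generous one can make unlike objects look alike, and a strict one can strip both bare.

Here the objects are folds. Borrow the customary Cα cutoff of 7–8.5 Å and your classes will overlap heavily, probably because helices and sheets both fill with triangles at that reach. You might then discard two perfectly useful measures for ignoring how far apart linked residues lie in sequence.

The cutoff is the main trouble. Those same averages separate the classes near 5.5 Å, but the window is narrow: separation appears below about 6 Å and collapses by 5.0 Å, where little beyond the backbone remains.

Build Cα networks from 5.0 to 8.5 Å, keeping sequence neighbours and stepping finely between 5 and 6 Å. Fit your regression at each cutoff, choose the cutoff on training data, and report each class's accuracy on held-out families, along with the width of the successful range. If that range is too tight for comfort, use your heavy atoms to link only chain neighbours, hydrogen bonds, hydrophobic contacts, salt bridges and disulfides. Start the hydrogen-bond limit at 3.8 Å; separation holds from about 3.4 to 5.0 Å.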